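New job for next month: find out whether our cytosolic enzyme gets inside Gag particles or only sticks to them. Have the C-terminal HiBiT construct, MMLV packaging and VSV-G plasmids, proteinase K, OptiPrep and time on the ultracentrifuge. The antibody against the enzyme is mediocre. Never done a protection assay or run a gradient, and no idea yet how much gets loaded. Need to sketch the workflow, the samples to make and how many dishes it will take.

I'd start with a protection assay on pelleted particles and run the gradient only once there is a clear protected signal. HiBiT will be my readout, with p30 blots to track particles, so the mediocre antibody hardly matters unless the signal is weak.

The pilot needs four conditions: the complete mix, particles with untagged enzyme (or no enzyme), tagged enzyme plus VSV-G without Gag-Pol, and untransfected cells. The second is my blank, because MMLV/VSV-G particles can give lytic signal without any tag, and the third shows release in vesicles. Two 10 cm dishes of HEK293T each makes eight, with about 10 µg total DNA per dish. I'll harvest at 48 hours, keep cell lysates to check expression, filter at 0.45 µm, and pellet through 20% sucrose at 100,000 g for 2 hours at 4 °C. Each pellet gets gently resuspended in 100 µL PBS and used fresh, since freezing can make particles leaky.

Each prep then splits into untreated, proteinase K, and proteinase K plus 0.5% Triton. I'll start at 50 µg/mL for 30 minutes at 37 °C, stop with 2 mM fresh PMSF, and match the Triton before reading. Spiking free HiBiT protein into a stopped sample checks that leftover protease isn't destroying LgBiT. Enclosed enzyme should survive unless Triton is present and clearly exceed both particle and vesicle controls, while surface enzyme should disappear with protease alone. The source of particle background is uncertain, but if internal it would look just like protected enzyme, so I'll compare with identically digested tag-free particles at equal p30. If p30 also disappears without Triton, I need gentler handling or less protease.

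For the gradient, I'll allow four dishes each for the first three conditions, layer concentrates on 10 to 40% iodixanol, and spin in a swinging bucket at about 120,000 g for 16 hours. Twelve fractions, each checked for density, p30 and protected HiBiT, will show whether the peaks coincide. Vesicles can overlap and particle background would follow p30, so both control gradients matter.

That makes 20 dishes, or about 36 with two repeats of the protection assay. I'll count protected signal as real only if it exceeds the mean of those three tag-free preps by three standard deviations. If it barely exceeds them, I'll confirm by blot or enzyme activity and try a Gag fusion as a positive control before scaling up.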